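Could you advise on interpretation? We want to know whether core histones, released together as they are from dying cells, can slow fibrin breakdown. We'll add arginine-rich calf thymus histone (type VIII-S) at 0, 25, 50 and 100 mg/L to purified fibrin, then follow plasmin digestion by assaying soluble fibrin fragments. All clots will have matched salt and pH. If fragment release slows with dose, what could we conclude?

Most people would first ask about ionic strength, to which fibrin is sensitive, but your buffers are matched.

What caught my eye was the dosing of a tissue fraction by weight. A weight covers everything in the vial, so it misleads when it is assigned to a single ingredient. People who call this product H3 overstate their dose and risk crediting the wrong protein, because H4 and H2 variants make up most of it.

Your question, however, concerns core histones collectively. H4, H2A and H2B all belong to that group, so the thing you weigh is the thing you name, and mg/L is the right unit.

You could conclude that mixed core histones slow plasmin digestion of purified fibrin, in a dose-dependent way under your conditions. Run the series as it stands, and record the product and lot as usual.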